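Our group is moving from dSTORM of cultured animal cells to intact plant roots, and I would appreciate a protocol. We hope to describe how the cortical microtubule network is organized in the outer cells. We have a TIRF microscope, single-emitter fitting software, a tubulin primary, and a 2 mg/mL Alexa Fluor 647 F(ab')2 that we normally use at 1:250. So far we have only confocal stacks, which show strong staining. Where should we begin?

Your biggest change will be taking that secondary from 1:250 to about 1:50,000, or from 8 to 0.04 µg/mL. Generous labeling seems necessary for Nyquist sampling, but in roots it can make reconstruction impossible. Getting light past the wall also lights up unfocused dye and autofluorescence, while crowded fluorophores blink on top of one another. Confocal stacks will not warn you of either problem.

Begin with fixation, a gentle wall digestion, and 20 minutes in sodium borohydride at 1 mg/mL. Give every root the same primary concentration, near 1 µg/mL. Then incubate separate batches in 0.02, 0.04, 0.1 and 0.4 µg/mL secondary at 37°C for three hours, followed by washing and postfixation. Please run the whole series if you can, because support for these doses is thin and other groups have had varying success.

At the microscope, back off to just under the critical angle. Aim for blinks lasting two or three frames at roughly 20 Hz, take 20,000-30,000 frames, and correct drift using beads.

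Score each batch with σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²), using the point spread function's standard deviation s, pixel size a, photons per event N, and background noise b in photons per pixel. Dropping the background term would hide the very penalty you need to measure.

Take the most precise batch whose filaments are still continuous, likely 0.04-0.1 µg/mL. Go lower if you see fog and merging spots. Clean blinks with fragmented filaments suggest you have diluted too far or harmed the sample.

Finally, superimpose around 30 isolated, point-like clusters. Their full width at half maximum should be close to 2.35σ, with about 40 nm attainable. Lone microtubules should look 50-60 nm wide.

Stay with whole mounts for your question. Freeze shattering can sharpen the image, but it can also break the network you want to describe.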